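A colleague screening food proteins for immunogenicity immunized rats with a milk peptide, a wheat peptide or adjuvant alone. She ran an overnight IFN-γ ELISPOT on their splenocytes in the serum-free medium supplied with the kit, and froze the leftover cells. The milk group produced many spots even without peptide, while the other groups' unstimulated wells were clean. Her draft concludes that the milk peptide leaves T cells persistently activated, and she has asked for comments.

Those unstimulated wells contained proprietary medium, whose ingredients may stimulate cells primed by just one immunogen. Clean neighboring groups cannot exclude this. Before claiming activation, split every rat's thawed cells between kit medium and base RPMI without serum, albumin or serum substitute. Test no peptide, irrelevant peptide and matching peptide in both for up to 24 hours. If background collapses only in RPMI while matching-minus-no-peptide counts survive, report it as medium-dependent and use RPMI throughout. The evidence is thin and comes from mice, so check rat cell viability and a positive control.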